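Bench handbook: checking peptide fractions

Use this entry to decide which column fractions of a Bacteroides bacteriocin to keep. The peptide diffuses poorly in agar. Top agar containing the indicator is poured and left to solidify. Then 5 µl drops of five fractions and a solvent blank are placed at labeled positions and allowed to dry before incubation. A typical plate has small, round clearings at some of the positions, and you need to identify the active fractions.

Each clearing forms where deposited peptide stops the indicator growing. When molten agar is poured over a poorly diffusing peptide, it can apparently carry activity into distant streaks and patches. Here the agar set before the drops were added, so read the plate normally.

1. Check that the lawn grew under the blank, because solvent alone can inhibit.
2. Assign each clearing to the fraction placed there, because no pour followed that could have moved it.
3. Keep those fractions even if their zones are narrow, because poor diffusion limits spread.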